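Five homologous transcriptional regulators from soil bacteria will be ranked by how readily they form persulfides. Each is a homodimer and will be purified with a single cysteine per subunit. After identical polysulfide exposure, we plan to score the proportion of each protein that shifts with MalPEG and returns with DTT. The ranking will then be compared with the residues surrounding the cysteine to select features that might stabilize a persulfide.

Admission to the ranking will depend on how each treated protein runs without MalPEG. Single-cysteine variants of the regulator SoxR yield reducible PEGylated monomers even though their unlabeled samples are partly or entirely dimeric. Two homologs could thus earn equal scores while holding sulfur in different forms, and we might credit a residue with stabilizing persulfides when it favors bridging.

Each protein, at 22 µM, will receive 0.5 mM polysulfide in 100 mM Tris-HCl, pH 8.0, containing 150 mM NaCl. The reaction will supply three samples: no label, 5 mM MalPEG (10 kDa), and MalPEG followed by 1 mM DTT. Every incubation will last 15 minutes at 30 °C. Persistent label will be retested with DTT in excess of MalPEG. Unboiled samples will occupy adjacent lanes on non-reducing SDS-PAGE, and no homolog will serve as the control for another.

Loss of a dimer upon labeling will trigger a second round, because it might reflect cleavage of a sulfur bridge, prevention of crosslinking during sample preparation, or capture of a disulfide opened by residual donor. We will repeat the comparison on desalted material and include a PEG-free sample stopped in loading buffer containing N-ethylmaleimide. For a dimer that tolerates both steps but is still removed by MalPEG, dimer signal divided by total unlabeled signal will give a preliminary crosslinked fraction. A dimer abolished by the quench will be accepted as present beforehand only on acid-quenched intact LC-MS evidence.

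Sulfur addition will be verified by intact mass with and without 5 mM iodoacetamide, using increments of 32 Da per sulfur, 57 Da per alkylation and 89 Da per trapped persulfide. We will not infer dimer linkages from monomer masses.

Homologs with unexplained discrepancies will be tabulated separately as forming DTT-reversible adducts attributable to either persulfides or labile bridges. Only those that run as monomers without label will enter the persulfide ranking and the residue comparison.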